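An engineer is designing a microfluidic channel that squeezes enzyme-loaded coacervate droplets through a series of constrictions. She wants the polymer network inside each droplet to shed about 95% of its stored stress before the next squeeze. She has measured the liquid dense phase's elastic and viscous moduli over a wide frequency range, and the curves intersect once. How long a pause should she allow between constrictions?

First extract the slow time τ₁ by fitting both moduli to two Maxwell modes. Stress relaxes through fast conformational motion and slower network rearrangement, so G(t) = Σ (ηᵢ/τᵢ)exp(−t/τᵢ), with viscosities ηᵢ. Fourier transformation gives the fitting equations:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Equating them mixes both modes. Once the fast viscosity exceeds about a quarter of the slow one, the inverse crossover can follow the fast time, making the pause severalfold to over tenfold too short. Network stress decays as exp(−t/τ₁), so allow τ₁ ln 20 ≈ 3τ₁.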